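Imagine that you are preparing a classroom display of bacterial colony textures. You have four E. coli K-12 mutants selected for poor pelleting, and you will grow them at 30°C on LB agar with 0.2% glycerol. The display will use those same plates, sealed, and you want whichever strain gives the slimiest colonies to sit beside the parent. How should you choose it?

Most of you would look at the plates and take the slimiest, and here you would be right. Looking misleads when the question is capsule gene expression, because among these K-12 mutants under these conditions, the slimiest has the lowest expression in broth. But your display calls for sliminess itself, and the plate shows that directly, whatever produces it. You have no expression to infer and no broth to harvest. So streak all four alike, incubate them for the same time, and put the slimiest beside the parent.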